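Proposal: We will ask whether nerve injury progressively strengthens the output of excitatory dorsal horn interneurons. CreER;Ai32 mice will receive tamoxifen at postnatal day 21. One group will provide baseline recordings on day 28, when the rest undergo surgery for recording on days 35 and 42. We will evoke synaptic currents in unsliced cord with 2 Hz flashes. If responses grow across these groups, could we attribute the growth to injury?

Review: The groups differ in how long the stimulating tool has been expressed, as well as in their treatment. Whenever a tool is still gaining strength during a time course, its own maturation can pass for a biological change.

These recordings fall one, two and three weeks after induction. In one dorsal horn line, photocurrent climbs over that span from around 10 pA, too little for brief flashes to evoke spikes, to around 140 pA, probably through continuing opsin accumulation. Later groups could therefore recruit more presynaptic cells with no synaptic change at all, and you would credit the injury.

Time since recombination limits whether light can fire these neurons, so make it at least three weeks and equal across groups. For example, induce on day 14, record everyone on day 42, and vary only the surgery date, with matched shams. Compare photocurrents in labelled cells using 500 ms steps at −70 mV.

The rate also needs justification. Constitutive Nts-Cre cells in unsliced cord often fail at 2 Hz, whereas calretinin and parvalbumin cells follow 10 Hz in slices under different light, and the cause is untested. Measure spike probability at 0.1, 2 and 10 Hz in injured and sham tissue, and compare outputs at a rate both follow.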